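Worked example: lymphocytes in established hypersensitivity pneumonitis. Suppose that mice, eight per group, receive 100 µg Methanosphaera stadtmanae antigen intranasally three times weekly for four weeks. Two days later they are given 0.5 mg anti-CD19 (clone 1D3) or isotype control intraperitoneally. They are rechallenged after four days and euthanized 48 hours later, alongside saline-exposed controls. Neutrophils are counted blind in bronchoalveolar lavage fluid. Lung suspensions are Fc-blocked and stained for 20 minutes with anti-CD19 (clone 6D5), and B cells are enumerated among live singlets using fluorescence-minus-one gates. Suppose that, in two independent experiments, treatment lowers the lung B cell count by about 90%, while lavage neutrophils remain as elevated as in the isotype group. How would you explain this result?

The B cells may well still be present but hidden from the stain, so this result does not show that neutrophilia is independent of them.

Clones 1D3 and 6D5 compete for CD19. Six days after a 0.5 mg dose, the injected antibody is likely still to occupy CD19 or to have caused its internalisation. Surviving cells would then score as negative, which could explain most of the apparent 90% loss and the unchanged neutrophils. Fc blocking, fluorescence-minus-one gates and repetition cannot correct this.

Recount using B220 together with CD79b or surface immunoglobulin. Even if depletion is confirmed, antibodies formed during sensitisation would persist and could still drive neutrophil recruitment on rechallenge.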